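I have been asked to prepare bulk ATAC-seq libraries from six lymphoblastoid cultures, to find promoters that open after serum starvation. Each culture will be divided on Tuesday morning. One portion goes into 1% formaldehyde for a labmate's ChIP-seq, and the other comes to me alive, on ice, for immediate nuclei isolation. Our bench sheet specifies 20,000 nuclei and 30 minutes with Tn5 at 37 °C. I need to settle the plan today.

Promoters are the target, so I want strong enrichment at transcription start sites (TSSs). The standard temperature costs promoter signal when nuclei have been crosslinked with formaldehyde, and for those I would choose 55 °C. Here the fixative only touches the ChIP portion. My nuclei will be native, and the hotter reaction would be expected to lower their enrichment. I will follow the sheet at 37 °C.

1. I will isolate and permeabilise the nuclei on ice, count them, and take 20,000 per culture in 6.6 µL PBS with 0.04% BSA.

2. Each tube gets 10 µL 2× Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5, making 20 µL.

3. I will incubate all six at 37 °C for 30 minutes, with starved and control samples side by side in the block.

4. I will purify the DNA straight away, since there are no crosslinks to undo, then amplify with indexed primers and clean up the libraries.

5. A shallow run will give me three quality measures. TSS enrichment is the maximum aggregate coverage near start sites over the coverage 2 kb away. I will read it alongside the mitochondrial fraction and the fraction of nuclear reads in peaks. The peaks will come from all six samples pooled, because individual calls depend on depth. I will also look at coverage over the promoters we care about.

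6. I will size the full run by dividing the nuclear reads we need by one minus the measured mitochondrial fraction. If about a quarter are mitochondrial, 30 million nuclear reads will take at least 40 million in total.

The bench sheet needs no changes, so I can book the block for Tuesday.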